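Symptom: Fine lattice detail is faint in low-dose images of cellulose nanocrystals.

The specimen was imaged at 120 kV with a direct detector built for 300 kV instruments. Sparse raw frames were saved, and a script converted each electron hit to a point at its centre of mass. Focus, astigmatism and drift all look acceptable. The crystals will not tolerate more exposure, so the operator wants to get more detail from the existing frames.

Likely cause: Slower electrons often leave broad patches of charge, probably by scattering back through the sensor. The brightest pixel appears to stay near the entry point, while the weak tail displaces the centre of mass.

Remedy: Recount the gain-corrected frames. For events covering N ≥ 5 connected pixels, add 1/N to each pixel. Keep sub-pixel centroids for smaller events. Brightest pixels also beat centroids for large events, but even spreading does better because it suppresses noise from uncertain positions. The cutoff comes from one detector model, so try neighbouring values on yours.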